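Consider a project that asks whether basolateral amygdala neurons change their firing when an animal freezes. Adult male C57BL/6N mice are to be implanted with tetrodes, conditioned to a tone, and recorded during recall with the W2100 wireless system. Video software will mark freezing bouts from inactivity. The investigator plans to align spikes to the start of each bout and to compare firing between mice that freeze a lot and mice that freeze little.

Both analyses need freezing scores from the recorded animals, and this preparation can fail to supply them. Despite their strength, adult C57BL/6N males move with difficulty under the W2100, which seems to overburden them. They hold still with the nose down or the head to one side, letting the floor or a wall support the device. Freezing and rest look alike in these postures, and the software counts both. Scoring by eye is unlikely to separate them. The spikes can therefore be excellent while the behavior is unusable, so the most valuable work comes before the cohort is committed.

1. Implant three or four mice and leave them unconditioned, so that their stillness cannot reflect learned fear.
2. Film each in the test chamber for two full sessions, one with the transmitter and one without. Counterbalance the order, and place the camera at the side, where head position is visible.
3. Compare time immobile and time spent propping the head, and watch for labored walking. If head carriage is normal and mobility is about equal, score freezing as usual.
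4. If the device brings propping or extra immobility, try lighter hardware or a support such as a counterbalanced tether. Treat any such change as an experiment, and accept it only if it passes the same comparison.
5. If the ambiguous postures continue, report no freezing from equipped mice. Run a separate cohort through the identical protocol without the device, and in the recorded mice compare firing during tones with baseline.

The last option gives usable behavioral and neural results, but it does not show that the two cohorts learned equally. It also rules out both bout alignment and the division into high and low freezers, so an effect confined to one of those groups could be missed. Since this project rests on those analyses, run the pilot and any hardware changes first, and implant the main cohort only after choosing between one cohort and two.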